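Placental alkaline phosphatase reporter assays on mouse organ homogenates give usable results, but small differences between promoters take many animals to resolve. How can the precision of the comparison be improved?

Add an internal control, because delivery usually varies more between animals than promoter strength does.

1. Mix a fixed amount of reference vector, such as luciferase, into every dose and report the PLAP ratio. Keep it to about a tenth of the dose to limit competition, and assay it before heating.
2. Alternatively, normalize to vector genomes by qPCR or ddPCR on the same homogenate.
3. Titer all vectors side by side, and match age, sex and strain.
4. Homogenize whole organs or a fixed region, balance groups across processing batches, and read rates against a PLAP standard.
5. Analyze log values, using pilot variance to set group sizes.

For very small differences, pool barcoded constructs and sequence RNA and DNA, so every promoter is compared within each mouse.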